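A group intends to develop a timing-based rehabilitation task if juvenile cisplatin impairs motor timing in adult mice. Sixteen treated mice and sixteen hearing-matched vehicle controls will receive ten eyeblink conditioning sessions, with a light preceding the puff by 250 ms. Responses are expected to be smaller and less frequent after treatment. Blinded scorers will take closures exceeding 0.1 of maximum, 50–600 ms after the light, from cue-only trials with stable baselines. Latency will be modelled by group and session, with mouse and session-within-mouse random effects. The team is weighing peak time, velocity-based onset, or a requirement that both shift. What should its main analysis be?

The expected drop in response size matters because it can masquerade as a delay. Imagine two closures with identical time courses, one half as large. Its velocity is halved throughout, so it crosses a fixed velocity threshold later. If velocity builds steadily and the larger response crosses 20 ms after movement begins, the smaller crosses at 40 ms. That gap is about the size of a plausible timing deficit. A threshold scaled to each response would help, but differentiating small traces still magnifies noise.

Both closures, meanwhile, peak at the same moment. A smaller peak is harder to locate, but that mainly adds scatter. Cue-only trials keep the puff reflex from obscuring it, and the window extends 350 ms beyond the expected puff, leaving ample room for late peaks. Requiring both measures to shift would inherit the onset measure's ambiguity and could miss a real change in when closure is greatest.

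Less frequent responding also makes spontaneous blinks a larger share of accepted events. Full blinks are not the only concern, since any twitch exceeding a tenth of closure qualifies, and we do not know how frequent those are. Events spread evenly over 50–600 ms average 325 ms. Suppose learned peaks fall at 250 ms in both groups, while stray movements supply 10% of control detections and 40% of treated ones. The means would be about 258 and 280 ms with no change in learned timing. These shares are hypothetical, but they show the risk. Onset would be pulled later too, so requiring both shifts would not protect the team.

Small closures are where weak responses and twitches are hardest to separate, which argues for comparing timing at similar response sizes.

The main analysis should be peak time in the planned mixed model with each trial's amplitude added as a covariate. The team should plot amplitude against latency to confirm that the groups overlap, and refit above a stricter threshold, chosen blind to group, that excludes small scattered movements. Only a shift persisting among large responses of similar size should justify the rehabilitation task.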